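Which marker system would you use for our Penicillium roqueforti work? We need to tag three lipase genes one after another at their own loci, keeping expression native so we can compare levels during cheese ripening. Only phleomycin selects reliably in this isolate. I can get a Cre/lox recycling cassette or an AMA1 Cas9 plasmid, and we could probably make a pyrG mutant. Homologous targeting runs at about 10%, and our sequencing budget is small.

I'd use the AMA1 Cas9 plasmid with phleomycin selection and marker-free donors. You can lose the plasmid and reuse the same selection each round, leaving only the tag at each locus, which suits comparisons of native expression. Check that the plasmid carries ble, and swap it in if necessary.

- Choose a guide cutting within about 10 to 20 bp of the stop codon, and make sure the edit destroys its target. Test two guides per gene if you can.
- Build donors with 500 to 1,000 bp arms, inserting a short linker and tag just before the stop while keeping the native promoter, signal peptide and 3′ UTR. Use the same small tag, such as 3×FLAG, if the proteins separate on a blot, and distinct tags otherwise.
- Cotransform protoplasts with roughly 3 to 5 µg each of plasmid and donor, using your established phleomycin dose. Cutting should improve on your 10%, but screen about 24 colonies initially, with primers outside the arms.
- Single-spore the positives and confirm that the untagged band is gone, since primary transformants can be heterokaryons.
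- Passage two or three times without drug, single-spore again, and confirm phleomycin sensitivity and loss of Cas9 by PCR.

Allow four to six weeks per round and freeze each intermediate. Sanger sequencing of two clones per edit, plus a donor backbone PCR, keeps costs low.

Cre/lox is my fallback if AMA1 is poorly maintained or Cas9 is toxic. At 10% targeting, 30 colonies give about a 95% chance of a hit, but the scars can affect expression and recombine in later rounds. I'd only make a pyrG mutant for a longer engineering programme, because you'd need to restore it before ripening experiments.

Before stacking all three tags, check that the first survives in cheese extract. P. roqueforti is strongly proteolytic, so tag clipping could masquerade as low expression. Compare lipase activity with the parent too, and run RT-qPCR alongside the blots.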